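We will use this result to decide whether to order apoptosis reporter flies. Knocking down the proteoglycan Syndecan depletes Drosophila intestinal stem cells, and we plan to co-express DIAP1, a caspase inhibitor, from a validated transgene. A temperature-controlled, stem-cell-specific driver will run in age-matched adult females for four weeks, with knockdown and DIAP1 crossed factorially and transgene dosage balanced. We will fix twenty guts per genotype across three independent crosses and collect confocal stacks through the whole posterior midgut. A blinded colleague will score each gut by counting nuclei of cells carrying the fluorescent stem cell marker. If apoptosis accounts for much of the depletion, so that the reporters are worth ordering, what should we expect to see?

If Syndecan-depleted stem cells die by apoptosis, restraining their caspases should keep many of them in the gut. A second transgene could mimic that rescue by competing for the driver and weakening the knockdown, but dosage is balanced here. Four weeks at the inducing temperature will also age the gut and alter turnover, yet our age-matched genotypes share that exposure, so it should not create a rescue on its own.

DIAP1 has effects beyond keeping these cells alive, since caspases also influence progenitor proliferation and differentiation. It could therefore raise the number of marked cells regardless of Syndecan. The factorial design measures this in the DIAP1-only flies, letting us ask whether knockdown removes a smaller proportion of cells when DIAP1 is present. A nonlethal caspase role specific to the knockdown remains conceivable, but investigating that would be a reasonable use of the reporters.

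We might also worry that cells prevented from dying will release growth signals and inflate the count. That is chiefly a problem with p35, which blocks effector caspases while leaving the initiator Dronc active. DIAP1 inhibits Dronc as well, so this risk is small. Rescued cells could still be shrunken, misshapen or unevenly distributed, but counting their nuclei through the whole posterior midgut makes us fairly insensitive to size and position. Twenty guts per genotype across three crosses, scored blind, should reveal the large effect that matters for this purchase.

If apoptosis accounts for much of the depletion, we should see clearly more marked cells with knockdown plus DIAP1 than with knockdown alone, recovering much of the way towards the DIAP1-only count in each cross. The proportional gain should exceed any gain that DIAP1 produces in otherwise normal guts, although rescue need not be complete. We can be fairly confident in that expectation, whereas similar proportional depletion with and without DIAP1 would argue against a major apoptotic contribution. The experiment can proceed unchanged, with substantial rescue justifying the order.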